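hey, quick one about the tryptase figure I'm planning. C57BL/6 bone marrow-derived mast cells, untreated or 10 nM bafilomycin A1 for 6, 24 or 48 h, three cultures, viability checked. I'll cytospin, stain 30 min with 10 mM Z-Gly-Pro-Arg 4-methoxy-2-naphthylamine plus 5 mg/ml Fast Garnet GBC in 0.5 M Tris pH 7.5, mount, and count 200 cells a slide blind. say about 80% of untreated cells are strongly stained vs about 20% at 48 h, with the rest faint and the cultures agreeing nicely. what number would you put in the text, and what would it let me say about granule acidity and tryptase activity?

Let's start with what we count. Active enzyme cleaves the substrate, Fast Garnet traps the product, and we decide whether each cell looks strong or faint. Going from 80% to 20% tells us how many cells crossed that visual threshold. We can't turn it into a 75% loss of enzyme activity, because a modest or a very large loss per cell could give the same counts.

Could another trypsin-like protease be making the colour? The substrate isn't exclusive to tryptase, but a rival would have to supply much of the granular staining. Tryptase is so abundant in these cells that this is unlikely. C57BL/6 mice lack mMCP-7, so we are mainly looking at mMCP-6.

Now let's place the pH. We stain both groups in 0.5 M Tris at pH 7.5, which overrides their original granule acidity. A difference therefore reflects a lasting change in the active tryptase the cells retain. Swollen granules could spread the colour, but widespread faintness across whole cells more likely means less active enzyme, whether through inactivation, degradation, altered processing or release.

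Assuming viability holds, we'd write: "Strongly tryptase-positive cells fell from about 80% to about 20% after 48 hours of 10 nM bafilomycin A1, with the remainder faintly stained," adding the spread across three cultures. That is a drop of 60 percentage points. Given bafilomycin's action on the proton pump, it supports granule acidification being needed to maintain normal stores of active tryptase. For a percentage loss of activity, we'd need a lysate rate assay.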